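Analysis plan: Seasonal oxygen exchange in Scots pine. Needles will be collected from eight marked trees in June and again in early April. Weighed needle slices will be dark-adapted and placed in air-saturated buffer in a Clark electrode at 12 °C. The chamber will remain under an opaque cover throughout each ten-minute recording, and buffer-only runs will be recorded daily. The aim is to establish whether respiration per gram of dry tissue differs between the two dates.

We will retain air-saturated buffer and calculate respiration from the ordinary blank-corrected decline in oxygen. After the signal settles, we will fit a linear segment while oxygen remains plentiful and subtract the slope of that day's buffer-only run. The corrected rate of decline (nmol/mL/min), multiplied by liquid volume (mL) and divided by dry mass (g), gives nmol O₂ per gram per minute. Technical repeats will be averaged, and we will report the mean within-tree difference between dates with its 95% confidence interval.

Air-saturated buffer does distort seasonal comparisons of photosystem II in illuminated pine thylakoids. There, light-driven oxygen uptake masks production, particularly in early spring, and the assay should be purged with nitrogen before and just after sample addition. Our chamber stays dark throughout, so that reaction has no light to drive it. The consumption we record is the quantity of interest, and removing oxygen would suppress the respiration we intend to measure. No purge or correction for light-driven uptake will therefore be applied.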